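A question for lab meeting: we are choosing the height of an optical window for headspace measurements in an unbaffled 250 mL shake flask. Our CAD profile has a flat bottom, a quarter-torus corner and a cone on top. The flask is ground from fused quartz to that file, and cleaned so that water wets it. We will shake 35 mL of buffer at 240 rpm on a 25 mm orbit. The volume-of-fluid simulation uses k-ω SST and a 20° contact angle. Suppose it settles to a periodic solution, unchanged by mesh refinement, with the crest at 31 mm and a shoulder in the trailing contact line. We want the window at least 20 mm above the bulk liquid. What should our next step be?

A crest at 31 mm puts the lower edge of the window at 51 mm or above, so the question is whether anything could raise the real bulk liquid enough to matter. At 240 rpm on a 25 mm diameter orbit, the orbital acceleration is about 0.8 g. For 35 mL of watery buffer, a smooth rotating body of liquid climbing a few centimetres is plausible.

A mismatch between the drawing and a blown flask would normally concern me, but yours is ground to the same file. The shoulder could therefore be a real response to the corner meeting the cone, or a product of how the model handles the trailing film. Either way, it lies below the crest and does not set your clearance.

The turbulence model may damp the flow somewhat, and mesh independence cannot exclude that. However, crest height is governed mainly by volume, geometry, gravity and rotation. The contact angle acts chiefly over the capillary length, about 3 mm, so sweeping through angles is unlikely to change the design.

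Cleaning makes the quartz wettable, which also means the passing liquid leaves a film. Grinding gives the right shape, but can leave a fine texture that wicks moisture above the crest. Neither amounts to bulk liquid, although the window itself will need an optical polish. Buffer salts barely alter density or viscosity, and without surfactant or protein I would not expect persistent foam.

I would set the lower edge of the window at 55 mm, measured from the inside bottom as in the simulation, and move ahead without further modelling. Before committing to the optical work, film the flask once with the actual buffer against a height scale, including start-up, and confirm that the bulk stays below 35 mm. I am fairly confident that it will in steady shaking, and that short run is a more direct test of your margin than any effort to explain the shoulder.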